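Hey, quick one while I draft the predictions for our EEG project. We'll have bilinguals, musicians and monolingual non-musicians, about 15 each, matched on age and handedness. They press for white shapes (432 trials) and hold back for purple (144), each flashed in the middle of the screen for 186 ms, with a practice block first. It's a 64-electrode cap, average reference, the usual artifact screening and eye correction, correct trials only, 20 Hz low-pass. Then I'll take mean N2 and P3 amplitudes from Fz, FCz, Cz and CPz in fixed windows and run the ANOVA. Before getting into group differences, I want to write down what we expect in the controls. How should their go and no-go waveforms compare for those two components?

With 75% go trials, pressing becomes the default, so a purple shape is both relatively rare and a signal to cancel a response that's already being prepared. That conflict should enhance the N2, and stopping and evaluating the response should enhance the P3 and shift it forward on the scalp.

Could using only midline sites miss something lateralised? That would matter if you were asking about hemispheric differences, or if these effects peaked well off to one side. But your stimuli are central, and both no-go effects are broad and normally largest at or near Fz, FCz and Cz. Your electrodes are in the right place.

So for the controls, I'd predict a more negative N2 on no-go than go trials, at roughly 200 to 350 ms and clearest at Fz and FCz. It should be followed by a more positive no-go P3, at roughly 300 to 550 ms and clearest at FCz and Cz, with the go P3 sitting further back, towards CPz. Both components should be larger for no-go.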